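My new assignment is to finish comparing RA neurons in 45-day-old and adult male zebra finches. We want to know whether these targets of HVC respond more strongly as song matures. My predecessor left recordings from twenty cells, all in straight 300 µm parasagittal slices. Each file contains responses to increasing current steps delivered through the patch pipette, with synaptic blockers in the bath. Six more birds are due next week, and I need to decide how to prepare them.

I should first ask whether the cutting plane could affect my answer. It does when someone stimulates the HVC tract to measure total input or count fibers. A straight parasagittal cut can sever those axons even though both nuclei are at similar distances from the midline, and unequal losses across ages can resemble pruning. For that job I would try a 26° ramp, dorsal side down, and assess it by maximal evoked current.

Here, though, the stimulus comes through the pipette and synapses are blocked. I am measuring intrinsic excitability, which does not require a continuous axon from HVC. Tilting should make little difference, so I'll keep cutting straight slices, and the new cells will be comparable with the existing ones.

I'll match the earlier temperature, solutions and step durations, and select healthy cells below the damaged surface. For each neuron I'll plot firing rate against injected current and extract input resistance and spike threshold. Then I'll compare the ages, accounting for cells that came from the same bird.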